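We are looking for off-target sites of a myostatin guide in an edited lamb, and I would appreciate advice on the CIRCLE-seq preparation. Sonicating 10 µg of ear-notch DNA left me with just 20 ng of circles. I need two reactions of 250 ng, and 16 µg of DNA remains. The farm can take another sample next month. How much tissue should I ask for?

Try fragmenting your remaining DNA with enzymes before you book that visit. Ordering tissue from your present yield treats the loss as unavoidable, when sonication may account for much of it. Digest 3.5 to 4 µg in buffer without EDTA, aiming for 300 bp, and leave the later steps unchanged. Then divide the 500 ng you need by the nanograms of circles obtained per microgram. That gives your total input in micrograms. The improvement can be large but is not well replicated, so trust your measurement, and resample only if you still fall short.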